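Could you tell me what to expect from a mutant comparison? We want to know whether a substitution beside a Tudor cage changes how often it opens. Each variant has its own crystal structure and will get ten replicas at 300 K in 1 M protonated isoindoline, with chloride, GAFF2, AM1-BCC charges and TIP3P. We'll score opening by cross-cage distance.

The usual objection would be a badly modelled mutant, but you have experimental structures for both proteins. I would look instead at the heavy dose of a compound with a hydrophobic face. Materials that associate or dissolve poorly can be surprisingly ineffective in abundance. One greasy antibiotic peptide inhibits bacteria on agar at low doses and gives no clear zone at high ones, although the reason is unknown.

In your boxes, the effective dose is the number of unattached probes. Expect that to fall short of 1 M. Both cages may then open so seldom that you call the variants alike when they differ.

The shortfall arises because protonated isoindoline, modelled this way, π-stacks and fails to mix evenly, like charges notwithstanding. Use a short trial to locate the ring-centre stacking peak, around 3.5–6 Å. Then give each aromatic ring a central, uncharged dummy atom, with a dummy–dummy potential of Rmin = 12 Å and ε = 0.0001 kcal/mol. Switch off its terms with other atoms, or it will repel the cage too. Apply this to both variants, and count openings only once the peak is absent.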